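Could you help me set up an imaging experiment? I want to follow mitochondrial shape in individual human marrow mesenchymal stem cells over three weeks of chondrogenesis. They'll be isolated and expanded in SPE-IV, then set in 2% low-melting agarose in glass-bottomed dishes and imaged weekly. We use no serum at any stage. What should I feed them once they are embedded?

To see cells individually, you are removing them from the crowded conditions for which differentiation recipes are usually developed. Cells in a crowd can sustain one another, and a lean medium may prove inadequate when each is alone. That would be particularly misleading for you, because mitochondria often fragment in dying cells. You might describe the approach of death as a stage of differentiation.

The standard choice, serum-free pellet medium with insulin-transferrin-selenium (ITS), can indeed leave these cells dying in agarose by day 10, possibly through lost contact and anchorage. Chondrocytes survive in it, so practising on them won't reveal the problem. Keeping 5% SPE-IV in every feed preserves viability while allowing chondrogenesis.

Use high-glucose DMEM with 5% SPE-IV, 1% ITS, 1 mM pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Regard 5% as a starting dose, and check it around day 10 by live/dead staining of intact gels grown with and without it.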